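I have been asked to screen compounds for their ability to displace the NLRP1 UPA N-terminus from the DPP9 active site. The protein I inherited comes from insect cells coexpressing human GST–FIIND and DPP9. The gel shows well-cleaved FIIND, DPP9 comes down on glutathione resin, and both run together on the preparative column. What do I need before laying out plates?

I need something to displace, and this stock probably offers almost nothing. Only free UPA enters that site, and cleaved FIIND keeps hold of its own. Weak binary binding explains the copurification, so real displacers could look inactive.

I'll remake the stock with a third virus encoding SUMO joined directly to UPA at residue 1213, letting cellular proteases uncover the native N-terminus. Since labs report mixed results, I'll compare both stocks by SEC–MALS. Screening can start once I see an added-UPA-dependent species around 250–265 kDa, above the 200 kDa of bare DPP9 dimer.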